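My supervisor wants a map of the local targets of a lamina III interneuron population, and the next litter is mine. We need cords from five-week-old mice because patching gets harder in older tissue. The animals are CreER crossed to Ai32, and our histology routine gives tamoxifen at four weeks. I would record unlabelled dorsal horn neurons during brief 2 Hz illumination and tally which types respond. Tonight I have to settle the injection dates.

Injecting at postnatal day 14 gives me young tissue and three weeks of expression. The histology routine allows only one, which can label neurons while leaving their light responses far below threshold. My map could come out falsely empty. Evidence for this timing is limited to one driver, so I must see labelled cells spike under our lamp before trusting any negative. Nor can I assume they manage 2 Hz. I will compare their firing from rest at 0.1, 2 and 10 Hz, then map at a rate they reliably follow.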